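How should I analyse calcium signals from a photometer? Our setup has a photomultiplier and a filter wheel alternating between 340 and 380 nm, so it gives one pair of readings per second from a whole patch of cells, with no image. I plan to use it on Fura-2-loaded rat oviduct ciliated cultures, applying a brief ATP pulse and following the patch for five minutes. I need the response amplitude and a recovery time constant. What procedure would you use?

Begin by finding out what the ratio does over five minutes when you add nothing. In imaging of these cells, the two signals can decline at different rates and make the ratio drift. A photometer's division likewise cancels only shared decay, so check for this on your instrument. If you simply subtract the starting ratio, a sinking baseline reduces the amplitude and speeds the apparent recovery, while a climbing one does the opposite.

1. Record an unstimulated patch for the full duration at your normal light level. Measure background at each wavelength from a cell-free area with the same aperture.
2. Plot the two signals and their ratio, with and without those backgrounds subtracted. If subtraction flattens the ratio, or the leftover change is insignificant against your smallest response, use a constant baseline and stop here.
3. Otherwise, repeat for five minutes with far fewer exposures, closing the shutter between them. Reduced drift implicates bleaching or light damage. Unaltered drift points towards dye leaking or redistributing, or a real calcium change.
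4. As a first attempt at correction, fit D(t) = a·exp(−bt) to the patch's ratio before ATP. You need at least 10 seconds, and 40 readings would suit your rate. Omit the tail, which may still contain response.
5. Fit the first 40 readings from step 1 in the same way, and extend the curve to five minutes. It has to predict the rest of that trace, since an extrapolation that misses can make your measurements worse.
6. If it does, multiply each experimental ratio by D(0)/D(t). You cannot pick out unresponsive cells without an image, so check that further unstimulated patches come out flat. Shift b across its uncertainty range and note how much the amplitude and time constant change.

Report corrected values if these checks hold, and otherwise work on the source of the drift before fitting recovery.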